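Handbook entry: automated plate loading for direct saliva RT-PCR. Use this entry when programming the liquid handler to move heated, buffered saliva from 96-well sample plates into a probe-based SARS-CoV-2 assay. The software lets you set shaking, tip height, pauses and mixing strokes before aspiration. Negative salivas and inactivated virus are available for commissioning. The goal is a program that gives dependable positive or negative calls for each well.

1. Switch off mixing strokes and shaking before aspiration. They seem to promise uniform samples, but resuspending sediment raises Ct and causes false negatives in spiked saliva tested by SYBR Green N1 RT-PCR. This is not established for probe assays, so take the precaution and check it in step 5.
2. Do all sample mixing as the buffer is dispensed, so that none is needed later.
3. Program a pause of at least five minutes with the plate in its pipetting position. This lets sediment fall. Restart the pause if the sediment is disturbed.
4. Set the tips to draw from the upper liquid, because reaching the bottom defeats the pause.
5. Verify the effect on this instrument, since outcomes differ between labs. Spike several individual negative salivas at about a million genome copies per mL, then heat, buffer and split them. Load freshly mixed and settled replicates onto one plate. Reproducibly later or absent Cts after mixing, in any saliva, mean the assay is affected.
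6. Expect settling to leave some misses. When infection is suspected despite a negative, order a swab test.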